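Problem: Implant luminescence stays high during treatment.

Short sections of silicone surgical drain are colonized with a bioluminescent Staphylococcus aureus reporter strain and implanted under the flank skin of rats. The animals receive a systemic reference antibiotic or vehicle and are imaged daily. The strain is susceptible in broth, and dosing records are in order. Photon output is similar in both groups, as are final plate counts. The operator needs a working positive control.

Most people first raise the dose or extend the course. Neither reliably helps if the drug cannot reach the cells. A buried drain section has nothing running through it and becomes clogged with tissue and immune cells. Bacteria behind the clog may remain sheltered while still contributing to both the image and the plate count.

Correct the implant first.

1. Cut sections of one fixed length between 0.5 and 1 cm, and halve them along the long axis before adding bacteria.
2. Insert each with the concave face down, touching the underlying tissue. Do the same in controls.
3. Confirm before closure that none has rolled over or covered another.
4. At removal, note orientation and plugging, and verify the imaging by plating.

Support for this remedy is limited, and the gain may vary by drug. To check it, run whole and halved sections with their own vehicle controls. A larger drop in log10 CFU on halved sections points to poor access. Do not label the biofilm tolerant before examining access, and do not take success on halved sections as proof that a closed drain would clear.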